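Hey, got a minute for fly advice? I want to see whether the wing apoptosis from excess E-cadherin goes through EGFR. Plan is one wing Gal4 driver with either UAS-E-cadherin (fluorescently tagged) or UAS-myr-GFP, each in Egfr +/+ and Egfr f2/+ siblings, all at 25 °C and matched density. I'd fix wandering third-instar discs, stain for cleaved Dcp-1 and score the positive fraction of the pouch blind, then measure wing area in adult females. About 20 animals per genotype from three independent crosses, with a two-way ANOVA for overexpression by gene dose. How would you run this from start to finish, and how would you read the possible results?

Let's start with what could fool us. If halving Egfr lowered the amount of E-cadherin, we'd get rescue simply by weakening the insult. EGFR can influence cadherin trafficking, but our transgene is driven by Gal4, and one Egfr copy supports essentially normal wing development. We'd need a substantial drop in an overexpressed protein, which is unlikely. The tag lets us compare pouch intensity in the discs we're already imaging.

We might also worry that EGFR normally promotes survival, so heterozygosity could cause death by itself. That should be slight, and our myr-GFP pair measures it directly.

To run it, we cross the driver and each UAS line so that Egfr f2 segregates against a wild-type chromosome with a marker scorable in larvae, keeping Curly out of the wings we measure. We use timed lays at matched density and take females at both stages. We fix wandering discs for about 20 minutes in 4% formaldehyde, stain together with a far-red secondary, and collect full stacks, since dying cells drop basally. We outline the pouch by its folds and apply one threshold throughout. Siblings grow up for wing measurements, and we fit the ANOVA with cross as a block.

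The design is sound, and the interaction is our readout. If E-cadherin raises Dcp-1 and that rise shrinks in Egfr f2/+ while controls barely move, EGFR contributes to the death, and larger adult wings would support that. If the rise grows, EGFR is protective. If there is no interaction, the death isn't sensitive to halving the dose, although one copy may still suffice for EGFR to be involved. If only wing area recovers, we look to growth or pupal effects. A rescue would support EGFR dependence, without showing that E-cadherin activates the receptor directly.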